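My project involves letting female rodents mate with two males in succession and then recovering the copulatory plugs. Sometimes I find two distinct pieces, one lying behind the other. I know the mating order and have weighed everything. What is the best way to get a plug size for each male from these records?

Get it from a separate single mating, after resting each male for a week or more. Seminal vesicle mass also works if it predicts single-male plug mass in your animals.

Assigning pieces by mating order is unsafe because the cervical piece can include some of the second male's deposit, inflating his rival's figure at his expense. This occurs in bank voles, though its frequency elsewhere is unknown, and checking requires isotope labelling one male. For your two-piece plugs, keep the weights and totals, treat both individual masses as missing, and report the number excluded.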